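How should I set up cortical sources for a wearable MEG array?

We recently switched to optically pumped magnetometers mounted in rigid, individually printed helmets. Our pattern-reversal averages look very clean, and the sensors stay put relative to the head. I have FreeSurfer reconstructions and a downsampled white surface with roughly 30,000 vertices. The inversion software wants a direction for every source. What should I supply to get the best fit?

Supply link vectors, which run from each white vertex to its pial twin. FreeSurfer already numbers the two surfaces identically. Downsample one by deleting vertices and reuse its surviving indices and faces for the other, or you will lose that match. For white coordinate w and pial coordinate p, enter (p − w)/‖p − w‖ and rerun the forward model.

The obvious upgrade would be normals from the original mesh, or patch averages of them. On your surface those sit only about 10° from the downsampled normals, whereas links sit about 25° away. That geometry is the same whatever sensors you use. Conventional MEG starts detecting errors near 15°, so links are where you should expect a benefit.

That cutoff rests on little evidence and could differ for on-scalp sensors. Simulate patches with your array and noise level, misorient the dipoles in 7° increments, and note where free energy has dropped by 3. Then compare links against your downsampled normals on real averages, treating a free energy increase above 3 as meaningful.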